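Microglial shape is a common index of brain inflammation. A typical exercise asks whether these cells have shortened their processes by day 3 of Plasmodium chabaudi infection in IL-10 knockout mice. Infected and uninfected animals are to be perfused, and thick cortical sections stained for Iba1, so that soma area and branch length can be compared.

The preparation should suit the object being measured. At this point in this infection, perfused sections are a poor guide to whether clotting has started. Coagula pass briefly along the vessels, and their onset is timed by imaging live animals.

Microglia, however, reside in the tissue and are fixed where they lie. Measuring their shape does not depend on catching anything in transit, so ordinary histology is appropriate. Perfuse both groups identically, stain them in one batch, collect confocal stacks, and trace the cells blind, treating each mouse as one replicate.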